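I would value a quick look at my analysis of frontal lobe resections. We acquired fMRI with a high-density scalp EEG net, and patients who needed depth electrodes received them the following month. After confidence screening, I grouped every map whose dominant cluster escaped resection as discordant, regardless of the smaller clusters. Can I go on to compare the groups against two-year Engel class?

Yes, keep your grouping. Resected secondary clusters need an indeterminate category when implanted contacts were present during imaging, since local signal loss may make the true focus look minor. Your depth electrodes went in afterwards and cannot have affected the maps. Run Fisher's exact test on concordant versus discordant against Engel I–II versus III–IV, with partial matches pooled in the normal way. Predictive performance is uneven across labs, so check your own predictive values and their confidence intervals before applying them to individuals.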